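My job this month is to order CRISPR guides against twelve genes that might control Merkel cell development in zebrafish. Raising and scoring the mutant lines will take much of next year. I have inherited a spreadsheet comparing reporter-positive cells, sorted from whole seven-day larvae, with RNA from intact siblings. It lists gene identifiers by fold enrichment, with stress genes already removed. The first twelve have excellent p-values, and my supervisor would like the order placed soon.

I should hold the guide order until I have seen each candidate expressed in Merkel cells. Taking the first twelve could mean a year spent knocking out digestive enzymes. A whole-larva sort can carry along a few fluorescent pancreatic cells, whose huge, exclusive transcript output beats the enrichment of modestly expressed regulators. Small p-values would only show that they came along consistently.

First I will convert the identifiers to names and record each leading gene's home tissue. If one organ's products cluster at the top, I will shelve them, plus any unknown gene that follows their pattern between replicates.

Then I will find established Merkel cell markers in the spreadsheet and consider everything down to their level, even if that is several hundred entries. I will not treat a flat ratio as absence for genes also used elsewhere.

From that range I will take perhaps thirty candidates into whole-mount in situ hybridization, allowing for plenty of failures. The leftover sorted RNA cannot settle this, since it contains the same cell mixture. Guides will go to genes that stain the right cells.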